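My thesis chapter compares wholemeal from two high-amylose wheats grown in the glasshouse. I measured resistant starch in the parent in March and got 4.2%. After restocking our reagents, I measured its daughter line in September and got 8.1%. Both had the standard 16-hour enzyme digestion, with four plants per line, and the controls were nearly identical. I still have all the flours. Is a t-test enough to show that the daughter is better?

No, because a t-test cannot separate genotype from a change of pancreatic α-amylase lot. That change alone can double a wholemeal reading while leaving kit controls and purified starch essentially unaltered.

Reassay all eight flours together, identically milled and on a dry-weight basis, with one recorded lot. Then repeat, swapping only the α-amylase lot. You need both because flours shift by different amounts, making even side-by-side ratios depend on the enzyme. Give each daughter-to-parent ratio and conclude only what holds for both. Evidence on how commonly lots differ is thin.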